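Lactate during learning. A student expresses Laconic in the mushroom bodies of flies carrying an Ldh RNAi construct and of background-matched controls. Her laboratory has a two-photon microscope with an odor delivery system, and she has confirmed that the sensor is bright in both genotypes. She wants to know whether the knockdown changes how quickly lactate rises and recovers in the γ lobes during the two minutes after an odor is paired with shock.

Image the flies live, recording before, during and after the pairing. Live imaging is an avoidable burden when the question concerns only resting differences between genotypes, since those can remain detectable after brief cold fixation. This student, however, needs rates of rise and recovery, and a fixed brain supplies only one moment. She should calculate background-corrected YFP/CFP in the γ lobes for every frame, divide by each fly's baseline, and read a falling ratio as rising lactate. She can then compare the time courses, treating each fly as one replicate.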